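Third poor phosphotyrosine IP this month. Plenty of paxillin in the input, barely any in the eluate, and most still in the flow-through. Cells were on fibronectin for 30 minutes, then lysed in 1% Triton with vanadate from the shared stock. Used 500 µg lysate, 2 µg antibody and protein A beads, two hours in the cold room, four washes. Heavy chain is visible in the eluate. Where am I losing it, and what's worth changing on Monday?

You're losing it at capture, since the paxillin is in the flow-through. My first suspect is dephosphorylation in the lysate, possibly from poor vanadate. However, only a small fraction of paxillin is normally tyrosine phosphorylated, so even a good IP leaves most of it behind.

Before Monday, blot any saved input, flow-through and eluate for paxillin pY118, alongside cells lysed directly in hot SDS buffer if possible. A strong signal in the SDS sample but a weak input means loss after lysis. A weak signal in both means poor stimulation. Phosphopaxillin remaining in the flow-through means poor capture, while depletion with recovery in the eluate means the IP is working.

For loss after lysis, replace the shared stock. Adjust fresh orthovanadate to pH 10, boil until colorless, cool and repeat until the pH holds. Add it at 1 mM just before lysis and keep everything cold. Leave out DTT and EDTA, which weaken its inhibition.

For poor capture, check the antibody's isotype. Heavy chain in the eluate shows that some antibody bound, but mouse IgG1 does better on protein G. Otherwise, try 4 to 5 µg of 4G10 or PY20 overnight, with three quick washes containing vanadate. Eluting with 100 mM phenyl phosphate also keeps most heavy chain away from the paxillin region.

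For poor stimulation, check that the cells are spreading, and compare 30 and 60 minutes on 10 µg/mL fibronectin with cells held in suspension.

On Monday, I'd compare old and new vanadate and include a dish treated with fresh 100 µM pervanadate for 10 minutes as a positive control. Save input both before and after the incubation, and block the blots with BSA. If recovery stays poor, immunoprecipitate paxillin and blot for phosphotyrosine, or just blot lysates for pY118 if that site answers your question.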